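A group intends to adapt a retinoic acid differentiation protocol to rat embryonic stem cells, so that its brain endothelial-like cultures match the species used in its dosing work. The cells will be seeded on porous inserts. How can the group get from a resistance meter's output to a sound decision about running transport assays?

Cells, membrane and medium resist current in series, so the cell layer contributes TEER = (insert resistance − coated blank resistance) × membrane area.

Within that layer, leaks conduct in parallel, so resistance stays low until nearly all have closed. One low reading therefore fits both a failed layer and an unfinished one. Telling them apart requires a time course.

Mouse ESC-D3 derivatives, grown under one retinoic acid protocol, are below half their plateau on day 3 and reach roughly 400 Ω·cm² around day 7. A 48-hour schedule borrowed from human cells misses their finished barrier. The timing in rat cells has to be measured.

Start with collagen IV/fibronectin, which in the mouse cells gives about twice the resistance of laminin-511. Read at least three inserts daily through day 11, and measure fluorescein permeability on sister inserts on days 2 and 7.

If TEER peaks above 300 Ω·cm² by day 2 with little leakage, assay then. If it flattens below 300, check retinoic acid, coating and seeding. If it climbs past 300 while leakage falls, assay on that plateau.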